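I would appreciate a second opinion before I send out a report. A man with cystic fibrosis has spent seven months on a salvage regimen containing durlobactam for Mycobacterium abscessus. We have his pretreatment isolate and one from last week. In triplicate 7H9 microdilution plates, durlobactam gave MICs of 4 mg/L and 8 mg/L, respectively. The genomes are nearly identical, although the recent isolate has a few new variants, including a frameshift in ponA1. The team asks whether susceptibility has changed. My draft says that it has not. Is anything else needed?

Hold that conclusion and retest both isolates by agar dilution. Loss of PonA1, a penicillin-binding protein, can raise the durlobactam MIC more than sixteenfold on agar while shifting it twofold or not at all in broth. Your numbers are therefore compatible with high-level resistance, and the frameshift is a reason to suspect it. More broth replicates would only confirm the same small shift.

1. Pour Middlebrook 7H10 agar into 48-well plates, with twofold durlobactam dilutions from about 1 to at least 128 mg/L and drug-free wells.
2. Adjust cultures of both isolates and a susceptible reference to an OD600 of 0.05. Spot 15 µL per well, testing all three together.
3. Incubate for five days. A reasonable temperature is 37 °C, but validate it and the endpoint locally, and decide beforehand how you will score haze and single colonies.
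4. Check that the drug-free wells have grown, and read the lowest concentration preventing visible growth. The type strain should give about 8 mg/L.
5. Divide the recent isolate's agar MIC by the pretreatment agar MIC. If growth persists at the highest concentration, give the ratio as a lower bound.
6. Repeat from independent cultures. Call a reproducible rise of at least fourfold reduced susceptibility, stating that this is a working threshold and not a clinical breakpoint.

Your sequencing already establishes that the pair is related. For now, I would write: "Broth testing cannot exclude acquired durlobactam resistance. The recent isolate carries a ponA1 frameshift, and loss of this gene's function causes high-level resistance on agar in laboratory strains. Agar results will follow."

Tell the team that the evidence comes from one strain background, and that the reason for the discrepancy is unknown. So are its effects on durlobactam–β-lactam combinations and on patient outcomes. Your paired plates will show whether it applies to his strain.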